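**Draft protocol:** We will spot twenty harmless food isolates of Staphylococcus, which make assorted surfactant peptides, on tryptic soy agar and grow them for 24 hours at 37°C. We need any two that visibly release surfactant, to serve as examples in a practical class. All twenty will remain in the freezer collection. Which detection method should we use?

**Comments:** With assorted molecules, a test based on distance rewards mobility as well as activity. Oil halos can accordingly underrate a very active staphylococcal colony, probably because its less soluble peptides barely move. That may happen here, but it does harm only if you rank isolates or declare some inactive. You need any two clear producers, and overlooking a stronger one won't make those two unsuitable. The ordinary oil mist will do.

1. Spot 5 µL of each culture and grow as planned.
2. Mist with mineral oil and photograph immediately.
3. Choose two isolates with obvious halos for the class.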